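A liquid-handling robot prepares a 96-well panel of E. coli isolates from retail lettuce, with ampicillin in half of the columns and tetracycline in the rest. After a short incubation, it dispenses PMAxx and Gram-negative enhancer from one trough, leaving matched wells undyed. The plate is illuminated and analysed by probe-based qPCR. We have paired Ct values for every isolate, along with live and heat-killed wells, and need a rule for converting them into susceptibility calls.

Suppose a well contains N target copies, of which a fraction f remains amplifiable after dye treatment. With ideal doubling, Ct = constant − log2(copies). Subtracting matched wells cancels N:

ΔCt = Ct with dye − Ct without dye = −log2(f).

The shift therefore measures how much DNA the dye reached. It indicates susceptibility only if f stays high in exposed resistant cells and falls in exposed susceptible cells.

Either requirement can fail. After ampicillin, enhancer can drive f in resistant cells down to the heat-killed level, giving false susceptibility. Live and heat-killed wells measure f only without drug, so they place no constraint on this outcome. After tetracycline, dye alone can leave f high in susceptible cells, presumably because stopping translation spares the membrane. A single trough thus cannot be assumed to serve both drugs, and the two requirements must be measured directly.

1. For each drug, dispense known resistant and susceptible strains at roughly 10^7 CFU/mL, with and without antibiotic. Add heat-killed and no-template wells.
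2. Incubate for 30 minutes at 37°C with a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
3. Divide each suspension among no dye, 25 µM PMAxx, and 25 µM PMAxx with 1× enhancer. Follow 10 minutes of darkness with 10 minutes of light on ice.
4. Run qPCR and compute ΔCt. Select the treatment in which exposed resistant cells match live wells and susceptible cells shift clearly further.
5. Program the robot by drug. Expect to omit enhancer from ampicillin columns and supply it to tetracycline columns.
6. Put both exposed strains on every plate. A failed control makes calls indeterminate, as does the loss of ampicillin signal with the present unvalidated mix. Repeat those tests under corrected conditions and confirm by broth microdilution.

The expected pattern comes from few strains and may depend on resistance mechanism. Calls remain presumptive until checked against microdilution on your own isolates.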